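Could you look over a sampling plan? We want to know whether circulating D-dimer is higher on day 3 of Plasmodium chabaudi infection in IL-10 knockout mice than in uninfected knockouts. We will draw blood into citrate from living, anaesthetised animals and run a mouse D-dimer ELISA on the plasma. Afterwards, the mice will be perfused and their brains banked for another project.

Your ELISA suits this question. Day 3 is troublesome in this model when someone tries to date brain clotting from perfused sections, because the coagula are then transient and moving, and the staining is inconclusive. That job calls for live imaging. You are measuring a soluble fibrin breakdown product in blood taken during life, so nothing has to be caught in a slice, and the later perfusion cannot affect your sample.

Collect from both groups in the same session, with a clean draw and a consistent ratio of nine parts blood to one part citrate. Reject any tube with a visible clot. Spin promptly, freeze the plasma in single-use aliquots, and confirm that the kit accepts citrated mouse plasma. Run coded samples in duplicate, with both groups and a standard curve on every plate, diluting any that exceed the range.

Treat each mouse as one observation, and report the day 3 difference in plasma D-dimer with its confidence interval. Go ahead with the assay as planned.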